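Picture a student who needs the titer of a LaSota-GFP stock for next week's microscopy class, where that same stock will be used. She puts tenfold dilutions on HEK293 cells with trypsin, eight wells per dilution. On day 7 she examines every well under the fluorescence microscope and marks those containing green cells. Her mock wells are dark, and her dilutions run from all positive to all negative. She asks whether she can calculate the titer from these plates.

HEK293 cells give trouble when you score a LaSota vaccine construct by visible damage. It may only round a few scattered cells, so you miss infected wells, even though a GFP vector reads well on the same line. That is when you want Vero cells in VP-SFM. But our student is measuring the GFP stock itself, and she scored fluorescence. Her calls do not depend on cell damage, and she is not extending them to another construct. She should calculate TCID50 from her positive fractions as usual and use that titer for the class.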